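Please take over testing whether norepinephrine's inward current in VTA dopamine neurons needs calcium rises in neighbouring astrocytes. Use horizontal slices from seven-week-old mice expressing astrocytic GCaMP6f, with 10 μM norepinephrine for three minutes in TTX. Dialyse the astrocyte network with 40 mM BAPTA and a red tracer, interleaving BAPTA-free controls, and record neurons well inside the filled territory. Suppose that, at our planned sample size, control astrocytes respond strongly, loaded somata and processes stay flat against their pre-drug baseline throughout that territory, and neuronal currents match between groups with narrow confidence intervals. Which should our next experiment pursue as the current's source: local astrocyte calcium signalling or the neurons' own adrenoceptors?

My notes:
An unchanged current is only informative if the astrocytes were really silenced, so my first concern is how much BAPTA gets through the gap junctions. Even a twentyfold dilution from the pipette leaves 2 mM, against free calcium excursions of around a micromolar or less. I also need not rely on the red tracer as a proxy, because somata and processes stay flat throughout the territory while interleaved controls respond strongly. A saturated indicator would look flat too, but that is implausible across a network filled with chelator.

Could calcium still act right at a channel mouth, unseen by GCaMP6f? Millimolar BAPTA captures it within a few tens of nanometres. Some very tightly coupled release might survive, but it would have to carry essentially the whole current while the large norepinephrine response contributed nothing. With narrow intervals around matching currents, I find that too contrived to organise an experiment around.

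Unloaded astrocytes also see the bath, and three minutes allows a small transmitter to diffuse a few hundred micrometres. However, uptake and breakdown shorten the range of glutamate and ATP considerably, and these neurons lie well inside the filled region. Removing their nearest sources should at least reduce the current. BAPTA leaking during the approach could disturb neurons, but it washes away, and it would have to offset a lost astrocytic contribution almost exactly to produce this agreement.

TTX leaves action-potential-independent release intact, so I have not yet shown that the receptors sit on the recorded cell. That is the question for the next experiment, and alpha-1 receptors on dopamine neurons offer a straightforward route to an inward current.

I will pursue the neurons' own adrenoceptors, identifying the subtype with antagonists, starting with prazosin, and testing its location with GDP-beta-S in the neuronal pipette. I am confident that local astrocyte calcium rises are dispensable under these conditions, and think a direct neuronal action is the likeliest explanation.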